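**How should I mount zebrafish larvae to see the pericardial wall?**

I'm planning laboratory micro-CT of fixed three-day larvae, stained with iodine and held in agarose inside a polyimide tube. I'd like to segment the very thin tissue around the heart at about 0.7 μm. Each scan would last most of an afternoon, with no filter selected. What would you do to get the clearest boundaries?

Test a reflective wrap on spare larvae before committing your best ones. In early chick embryos stained with phosphotungstic acid and mounted in cocoa butter, submicron scans of an exposed tube can show softer boundaries, more collapse of thin membranes and less signal from single-cell layers than wrapped scans. Radiant heat from the source is the probable culprit, although the wrap's mild X-ray filtering could explain some of the difference.

Your target is similarly thin and moist, but the benefit may not transfer to fish in agarose, so treat this as a risk to check. Drift correction alone would not deal with it, because shifting a whole image cannot put a bent membrane back.

1. Mount two spares firmly, just as you would the real samples.
2. Cover the outside of the first tube with three layers of aluminised Mylar, totalling about 120 μm. Choose the exposure with the film in the beam.
3. Scan that larva, remove the film and repeat without changing any settings.
4. Scan the other larva uncovered first and covered second. Use reference-scan drift correction for all four scans.
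5. Compare the sharpness and signal of the pericardial wall. Give collapse less weight, as anything that caves in during one scan may stay that way for the next.
6. Look for an order effect. If the later scan is poorer in both animals, suspect cumulative damage, which could be hiding a benefit.

If you also need the shape of the pericardial cavity, record it by confocal microscopy before CT preparation. Even wrapped chick embryos show shrinkage and collapsed heart lumens, and no covering will reopen a space that closed before scanning.

Use the film for the series if it gives the better image in both orders. If uncovered scans are just as good both times, go ahead with a firm mount and drift correction alone.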